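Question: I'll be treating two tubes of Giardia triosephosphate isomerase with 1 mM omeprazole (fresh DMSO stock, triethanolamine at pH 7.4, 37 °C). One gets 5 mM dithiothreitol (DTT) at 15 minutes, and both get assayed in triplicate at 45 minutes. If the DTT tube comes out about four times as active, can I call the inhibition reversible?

Best answer: You're interrupting an ongoing loss and looking only at the end. Anything that merely stops such a process will resemble repair, especially when a mechanism familiar from other conditions leads you to expect repair.

With a half-life around 15 minutes, one tube would be held at 50% while the other sinks to about 12%. That gives your fourfold difference with no reversal, and you'd wrongly report the disulfide chemistry of acid-activated drug.

Without acid activation, omeprazole gives this enzyme reduction-resistant cysteine adducts, probably through a carbon-sulfur bond at benzimidazole C2. DTT quenches the remaining drug, but lost activity and thiols stay lost.

Run a time course instead. Add DTT to separate aliquots at roughly 75%, 50% and 20% activity, assaying just before addition and repeatedly afterwards, beside a DTT-free reaction. Expect three plateaus, and claim reversal only for a rise above the reading at addition.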